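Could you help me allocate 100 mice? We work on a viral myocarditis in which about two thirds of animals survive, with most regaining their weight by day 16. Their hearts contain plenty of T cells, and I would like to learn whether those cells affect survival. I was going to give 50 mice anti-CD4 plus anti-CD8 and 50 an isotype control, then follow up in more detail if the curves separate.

Divide them into four concurrent groups of 25: isotype, anti-CD4, anti-CD8, and both antibodies. A lone subset can do more harm than having neither, so your two curves could overlap while concealing two real effects. Findings vary between models, and this layout lets you check yours.

1. Decide what you need to detect. These numbers give about 80% power for survival dropping to 20%. A drop to 40% calls for 70–80 per group.
2. Request a few extra mice to verify cardiac depletion and preservation of the untargeted subset.
3. Continue antibodies through recovery, record weights daily, and measure heart virus around day 21, remembering that this samples only survivors.
4. Use log-rank tests at 0.05/3 against isotype. Compare the double depletion with each single one too, correcting for those tests.
5. Pursue any survival change in either direction. Slower weight recovery or clearance alone points to a role in resolving disease. Stop only when every depletion's confidence intervals exclude effects you care about.

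If a single depletion proves worse than the double, repeat it with heart histology and viral loads.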